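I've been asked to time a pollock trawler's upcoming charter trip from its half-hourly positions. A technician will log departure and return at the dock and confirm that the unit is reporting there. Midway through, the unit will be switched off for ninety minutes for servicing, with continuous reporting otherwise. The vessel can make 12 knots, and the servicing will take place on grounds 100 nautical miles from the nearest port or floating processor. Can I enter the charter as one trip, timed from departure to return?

A silence in a track matters when a port call could fit inside it. In that case the boat may deliver and sail again without leaving an in-port position, and I would mistake two trips for one long one. So I need to know whether this boat could get anywhere to call while the unit is off.

Ninety minutes at 12 knots covers 18 nautical miles. The closest place to deliver will be 100 miles away, making a round trip of 200 miles, or nearly 17 hours before any unloading. No call can fit in that break.

The rest of the track will be continuous, and both ends will be recorded at the dock. That leaves me no hidden boundary to infer and no missing port to recover from receipts. The time with the unit off is simply time at sea, and it belongs in the total.

I'll keep the track whole across the servicing, enter one trip, and subtract the departure time from the return time.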